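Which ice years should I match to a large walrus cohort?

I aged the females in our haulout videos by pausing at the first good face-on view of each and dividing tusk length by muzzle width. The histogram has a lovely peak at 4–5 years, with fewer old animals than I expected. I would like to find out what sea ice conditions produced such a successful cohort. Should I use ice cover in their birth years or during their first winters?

You paused at the first good view, which could itself create that peak. Tusks angled slightly toward the camera look normal but measure short, pushing older females into middle classes.

Before choosing ice years, step through each animal's footage, remeasure where the tusk is squarest to your line of sight, and rebuild the histogram. Something like a third of fine assignments might move, though that estimate is shaky, so count your own changes. If you cannot revisit the videos, report 0–2, 3–5 and 6+ years, acknowledge the likely young skew, and avoid claiming a strong cohort.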